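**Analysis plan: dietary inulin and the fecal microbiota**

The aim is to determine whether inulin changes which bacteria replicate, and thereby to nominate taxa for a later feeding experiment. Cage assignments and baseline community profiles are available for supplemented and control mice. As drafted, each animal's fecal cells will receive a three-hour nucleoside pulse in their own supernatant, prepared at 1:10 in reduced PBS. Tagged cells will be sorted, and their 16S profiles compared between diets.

The drafted pulse contains no broth, so both groups would probably show negligible EdU incorporation, concealing any diet effect. We will instead incubate cells in equal volumes of their supernatant and reduced BHI with hemin. Because this proportion is unverified for inulin-fed mice, a pilot will compare 0, 25, 50, 75 and 100% broth, subtracting clicked no-EdU background. Both groups will receive the lowest percentage that approaches pure-broth labeling in each. Diet contrasts will use enrichment over each incubated community and be reported as replication potential, without inferring intestinal growth rates.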